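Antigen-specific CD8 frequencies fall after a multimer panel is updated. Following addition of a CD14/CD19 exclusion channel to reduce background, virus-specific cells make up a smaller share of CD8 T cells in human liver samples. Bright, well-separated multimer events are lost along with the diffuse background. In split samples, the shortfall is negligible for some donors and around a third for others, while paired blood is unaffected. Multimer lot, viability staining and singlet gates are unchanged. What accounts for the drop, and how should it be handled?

The CD14 exclusion is probably removing real virus-specific T cells. Some human liver CD8 T cells carry CD14, apparently acquired from neighbouring myeloid cells, and antigen-specific cells can be overrepresented among them. They vary between donors and are scarce in blood, which fits your pattern. Labs differ on how common they are, so confirm this in your own samples.

In the existing files, bypass the dump, gate live CD3+ CD8+ singlets and plot multimer against the dump channel. Backgate the bright, dump-positive events. Lymphocyte-sized cells support this explanation, whereas high scatter or pulse width suggests T cell and myeloid conjugates, which can survive singlet gating. Also run a control omitting the dump antibodies. If the events still fall in the excluded region, the cause is autofluorescence or spillover, and the gate, compensation or fluorochrome needs changing.

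For future runs, keep CD19 with the viability dye and move CD14 to its own detector. Remove myeloid cells as CD14+ CD3-negative or high-scatter events, retaining CD14+ T cells and measuring their share in each donor against an FMO. If no detector is free, omit CD14 or exclude only the brightest, high-scatter cells. Control background with Fc block, a five-minute spin of the multimer at about 10,000 g, and ideally the same multimer in two colours. An irrelevant multimer checks specificity, and imaging cytometry can settle any doubt over conjugates.

Reanalyse all affected samples with the revised gate, since a donor-dependent loss cannot be fixed with one correction factor.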